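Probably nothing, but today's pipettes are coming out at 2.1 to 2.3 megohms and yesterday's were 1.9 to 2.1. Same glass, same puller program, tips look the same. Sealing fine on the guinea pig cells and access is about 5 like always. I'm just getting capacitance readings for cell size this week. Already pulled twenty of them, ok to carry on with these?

Yes, carry on and use all twenty. A shift of 0.2 megohms is ordinary day-to-day puller variation, and with good seals and your usual 5 megohm access, it won't affect your capacitance readings.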